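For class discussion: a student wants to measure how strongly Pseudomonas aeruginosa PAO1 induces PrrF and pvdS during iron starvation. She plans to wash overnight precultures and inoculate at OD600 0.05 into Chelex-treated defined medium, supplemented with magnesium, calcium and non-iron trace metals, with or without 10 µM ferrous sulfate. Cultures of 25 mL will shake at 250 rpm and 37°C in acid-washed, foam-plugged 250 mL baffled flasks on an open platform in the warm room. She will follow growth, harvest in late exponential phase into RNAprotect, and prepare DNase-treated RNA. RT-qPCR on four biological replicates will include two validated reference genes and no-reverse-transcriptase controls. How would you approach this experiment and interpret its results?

Start with where the iron goes. Chelex treatment, acid-washed flasks and washed inocula limit contamination, while restoring the other metals makes the comparison specific to iron. Stored cellular iron may delay starvation, but several doublings should dilute it, and the growth curves will help show whether limitation develops.

In the supplemented flasks, ferrous iron will oxidize and some may precipitate. That does not necessarily starve the control, because PAO1 can acquire ferric iron, and its requirement is roughly a few micromolar per unit of optical density. Ten micromolar should ordinarily suffice through exponential growth. Oxygen limitation is also unlikely to dominate in baffled, foam-plugged flasks filled to a tenth of their volume, and evaporation should be modest over this period.

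Next consider the transcripts. RNAprotect stabilizes them, but extraction determines which reach the assay. PrrF RNAs are only roughly 110 nucleotides long, and many standard silica column protocols recover RNA below about 200 nucleotides poorly. The longer pvdS and reference transcripts would be retained, so the controls could look perfect while much of the PrrF was discarded. A constant proportional loss would cancel in the fold change, but variable recovery, or pushing the repressed sample towards the detection limit, would not.

Higher PrrF and pvdS levels without added iron would be consistent with relief of Fur repression. The size of each increase describes transcript abundance at that harvest point, including any effects of slower growth. Because PrrF1 and PrrF2 are nearly identical, most primers will report their sum.

I would go ahead with one precaution: since the extraction method is unspecified, choose one that retains small RNAs, including during any cleanup after DNase treatment. I am fairly confident that the culture design is sound, and that this addresses the main remaining risk to the PrrF estimate.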